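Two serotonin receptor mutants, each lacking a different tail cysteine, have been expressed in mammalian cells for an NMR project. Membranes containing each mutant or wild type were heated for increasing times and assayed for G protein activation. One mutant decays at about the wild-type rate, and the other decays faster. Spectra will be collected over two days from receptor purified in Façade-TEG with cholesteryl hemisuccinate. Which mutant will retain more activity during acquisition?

Assuming first-order inactivation, background-subtracted activity follows A(t)/A(0) = exp(−kt). The rate k depends on both construct and surroundings, so membrane rates do not determine detergent rates. Losing palmitate may raise k only in detergent, while another substitution raises it mainly in membranes. The order can therefore reverse, although how often is unknown.

It follows that all three proteins must be purified into the final detergent, heated identically and ranked by A(t)/A(0). Because k does not identify a modification, locate palmitate separately by tandem mass spectrometry without reduction (+238.23 Da), and keep that cysteine.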